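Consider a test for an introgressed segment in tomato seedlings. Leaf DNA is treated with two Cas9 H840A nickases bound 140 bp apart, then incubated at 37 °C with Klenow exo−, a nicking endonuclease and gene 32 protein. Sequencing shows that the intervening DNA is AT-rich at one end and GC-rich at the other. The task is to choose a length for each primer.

Length is governed by the 3′ overhang, which follows the nicking tail and the 16 flap-binding bases. Extend each overhang until its own nearest-neighbor Tm exceeds the empirical threshold of 50 °C. Expect about 25 bases at the AT-rich end and nearer 15 at the other. The flap segment needs little adjustment.

A whole-primer Tm misleads because Klenow appears unable to displace the opposing Cas9. First-round products terminate at its border, so the overhang must secure the next primer unaided, despite destabilization by gene 32 protein.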